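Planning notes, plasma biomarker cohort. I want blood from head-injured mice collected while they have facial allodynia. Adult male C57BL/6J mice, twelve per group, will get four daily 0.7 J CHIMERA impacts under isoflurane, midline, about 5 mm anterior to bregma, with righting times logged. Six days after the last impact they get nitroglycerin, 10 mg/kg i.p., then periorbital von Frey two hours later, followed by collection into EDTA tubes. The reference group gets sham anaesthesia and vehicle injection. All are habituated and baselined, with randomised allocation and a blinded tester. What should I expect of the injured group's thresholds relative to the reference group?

My groups differ in both injury and injection, so I need to think about what each contributes. Nitroglycerin at 10 mg/kg ordinarily lowers periorbital thresholds even in uninjured mice, and two hours falls within its usual window. Males can be less sensitive than females, but this is a full dose. Any sensitisation remaining six days after the impacts should push in the same direction.

A drop would therefore look much the same whether or not the impacts had contributed. That prevents me from attributing either the thresholds or any plasma difference specifically to injury. My stated need, though, is blood from injured mice while they are allodynic, and drug-provoked allodynia meets it without extra groups.

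Could the mice be sensitised and still fail to withdraw? The last isoflurane exposure will be long gone, and the early fall in blood pressure from nitroglycerin should have largely passed, so sluggishness from either is unlikely to hide the response. Habituation and blinding also make handling stress or my own expectations poor explanations for a difference.

The impact position deserves more thought. Five millimetres ahead of bregma is roughly over the olfactory bulbs, between the eyes, so the piston lands on or beside the skin I will probe. Four blows could leave it tender, which would lower thresholds further, or bruise the local trigeminal branches and leave it numb. Nitroglycerin cannot readily amplify input that never arrives, so a numb mouse could score like a comfortable one. Still, these are blunt, closed impacts with a freely moving head and six days of recovery, and dense sensory loss across most of the group seems the less likely outcome.

I expect the injured group's thresholds to be clearly lower than the reference group's, with moderately high confidence, largely because of the nitroglycerin. My only addition is a von Frey reading in both groups just before injection, so that any mouse whose threshold has risen well above baseline is flagged before collection.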